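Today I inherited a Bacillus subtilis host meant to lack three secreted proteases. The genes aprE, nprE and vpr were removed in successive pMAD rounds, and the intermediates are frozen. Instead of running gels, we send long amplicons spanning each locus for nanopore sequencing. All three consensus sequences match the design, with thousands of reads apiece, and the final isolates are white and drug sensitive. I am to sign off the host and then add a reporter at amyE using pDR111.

All those reads are reassuring, but where did they come from? Each derives from an amplicon of a native locus. During pMAD construction, a clone can gain a copy of the target somewhere else, even from a single-copy parent, and that copy would never enter these libraries. Color and sensitivity tell me only about the vector. If a stray protease gene were expressed, I could spend months blaming degradation on some other enzyme.

So I need a test that finds each gene wherever it sits. I will keep the stocks provisional and work through this order.

1. I will colony-purify several candidates, independent ones where available, and prepare fresh DNA.
2. I will check that the amplicon primers lie outside the homology arms. If so, the native loci are settled.
3. I will test for the pMAD backbone by PCR.
4. Most importantly, I will amplify each gene with a pair lying entirely within its deleted region. The primers must avoid the arms, the leftover coding ends and sequence shared with related proteases.
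5. I will run the original parent, which must amplify, and a no-template tube, which must not. Each candidate preparation must also yield an unrelated product before I trust its blanks.
6. If an internal product appears, I will restreak and extract again, since a mixture or contamination could explain it. Anything still positive gets discarded, and I will rebuild from the last clean intermediate, checking after each round and rechecking all three genes at the end.
7. After adding the reporter, I will check insert size, backbone absence and neighboring ldh by PCR, because pDR111 integration can remove about 250 base pairs there.

I have no reason to expect most isolates to fail. The evidence for displaced copies is a brief observation, with no rate, mechanism or proof of expression. My blanks will also exclude only the segments amplified. Deep whole-genome sequencing with no reads from the deleted regions would replace step 4, but more amplicon reads cannot. Protein stability assays will wait until the host passes.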